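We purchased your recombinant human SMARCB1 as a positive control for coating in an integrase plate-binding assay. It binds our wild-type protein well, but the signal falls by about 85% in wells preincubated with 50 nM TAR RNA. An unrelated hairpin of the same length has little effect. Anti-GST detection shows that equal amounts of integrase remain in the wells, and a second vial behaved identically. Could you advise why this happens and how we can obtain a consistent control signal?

The most likely explanation is that TAR RNA binds your integrase and competes with SMARCB1. The integrase C-terminal domain uses overlapping residues to bind TAR and the Rpt1 region of SMARCB1 (also called INI1). Your inactive control hairpin supports specific competition, while equal anti-GST signals argue against integrase loss. Good binding without TAR and matching results from two vials suggest that the SMARCB1 is performing normally.

For a consistent positive control, run SMARCB1 and integrase in dedicated wells without TAR on every plate, adding the same volume of RNA buffer. Keep protein concentrations, salt and incubation times fixed, and use single-use aliquots. To verify integrase coating in wells that contain TAR, use your anti-GST readout, since SMARCB1 binding depends on that site being free. Include GST-only and blocked, uncoated wells to establish background.

If you would like to confirm competition, titrate TAR from about 0.5 to 500 nM alongside the unrelated hairpin, at two SMARCB1 concentrations. Add TAR and SMARCB1 together, because preincubation can favour whichever binds first. More TAR should be needed to inhibit binding at the higher SMARCB1 concentration. A less likely possibility is that TAR acts on SMARCB1 or its detection. To distinguish this, preincubate the immobilised integrase with TAR and wash away free RNA before adding SMARCB1. Persistent inhibition points to TAR bound to integrase.

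Should the signal without TAR vary between integrase preparations, check for copurifying nucleic acid, which can occupy the same site. An A260/A280 ratio well above 0.6 to 0.7 suggests carryover, and nuclease treatment followed by a 1 M NaCl wash during purification usually helps. Remove the nuclease thoroughly before any RNA experiments.

It is also worth keeping your 50 nM TAR condition as an inhibition control, as an 85% reduction gives you a useful assay window.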